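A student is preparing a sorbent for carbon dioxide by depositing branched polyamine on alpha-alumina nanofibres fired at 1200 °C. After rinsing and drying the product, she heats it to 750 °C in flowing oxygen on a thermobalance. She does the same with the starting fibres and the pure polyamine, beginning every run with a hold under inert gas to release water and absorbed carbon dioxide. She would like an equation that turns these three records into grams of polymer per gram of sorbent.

A thermobalance records only total mass, so the derivation starts by asking what can leave the pan.

1. Take a dry, degassed sample of mass m with polymer fraction w. It holds wm of polymer and (1 − w)m of support.

2. Let P be the fraction of its mass that pure polymer loses between the end of the hold and the final plateau. Let S and C be the corresponding fractions for the starting support and the coated product.

3. Decide whether each component loses the same fraction in the product as it does alone. This can fail for polyamines on oxidized carbon nanotubes, where the tubes seem to burn with their coating at temperatures they would otherwise survive. A bare blank misses that loss, and the polymer must then be found from nitrogen content. Here the support is fired alumina. It is already fully oxidized and has nothing to burn, so the student can add the losses in the ordinary way.

4. The polymer loses wmP and the support loses (1 − w)mS, which gives mC = wmP + (1 − w)mS.

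5. Divide by m and collect the terms in w to obtain C − S = w(P − S).

6. Rearrange to find w = (C − S)/(P − S). The alumina fraction is 1 − w.

As an arithmetic illustration, suppose that C is 0.15, S is zero and P is 1.00. Then each gram of sorbent holds 0.15 g of polymer and 0.85 g of alumina.

She should use the same temperature limits for all three records and check that each ends on a plateau, so that no polymer char is still burning. Repeat runs will give the uncertainty. The measurements she already has are the right ones for her question.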